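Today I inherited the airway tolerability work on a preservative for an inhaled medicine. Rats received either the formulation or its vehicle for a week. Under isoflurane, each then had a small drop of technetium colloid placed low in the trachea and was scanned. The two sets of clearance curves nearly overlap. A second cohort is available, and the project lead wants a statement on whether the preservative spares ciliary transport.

Counts leave the trachea in these scans for two reasons: cilia sweep the mucus, and each expiration pushes it toward the mouth. When cilia fail, airflow takes over. A mouse can keep about half its clearance without ciliated cells, and more with cilia that are merely immotile. My overlapping curves could therefore conceal real damage.

Could I subtract an airflow baseline? No, because airflow adds little in a healthy airway and does nearly everything in a disabled one. I need to take breathing out of the measurement, so this is my plan for the second cohort.

1. I will euthanize each rat with a ketamine/xylazine overdose before giving tracer, keep the airways intact, confirm death, and continue immediately on a fixed schedule.
2. I will hold the body horizontal at 37°C throughout, since cooling slows cilia.
3. After placing radioactive alignment markers under the skin, I will slowly deliver about 150 nL of technetium-99m sulfur colloid, about 10 µCi, near the bifurcation. Those are mouse amounts, so I will pilot them.
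4. I will start the camera within about 30 seconds and collect 15 minutes, excluding the stomach.
5. I will compute 100 × (1 − remaining counts/initial counts) and fit the fast early phase, probably five minutes, as judged from the vehicle curves.
6. I will report 100 × treated slope/vehicle slope, using only euthanized animals.

The support for this comes mainly from mice, and not every lab finds the same thing. I must first see that healthy rats keep most of their live rate after death, and that rats without working cilia clear next to nothing. If healthy rats are sluggish, I will look at temperature, timing and cannula injury.

My statement will cover large airways only, and I won't equate a partial drop with a percentage of cilia lost.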